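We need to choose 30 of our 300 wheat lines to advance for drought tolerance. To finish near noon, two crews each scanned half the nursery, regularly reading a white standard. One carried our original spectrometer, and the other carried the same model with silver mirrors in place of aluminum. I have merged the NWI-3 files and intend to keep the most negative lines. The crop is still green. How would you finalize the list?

Put both halves on one scale first. Different mirrors can leave an offset that survives the white standard, so your ranking could favor one crew's lines.

1. Have both crews read shared plots simultaneously, from wettest to driest, with matching geometry, panel and smoothing.
2. Subtract the silver unit's index from the original's. Add the mean difference to the silver data, or use Deming regression if the difference varies with index level.
3. Confirm agreement on additional plots.
4. Rank again, and rescan lines within the combined uncertainty of the cutoff using one instrument.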